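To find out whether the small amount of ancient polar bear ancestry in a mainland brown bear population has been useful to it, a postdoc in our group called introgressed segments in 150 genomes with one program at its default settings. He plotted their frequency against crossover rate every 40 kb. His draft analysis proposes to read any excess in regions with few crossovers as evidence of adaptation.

Detection alone could produce that excess, because rarely recombining regions preserve longer segments that are easier to call. Moreover, maps of old, rare ancestry can match poorly between programs even at hundreds of kilobases, converging only over several megabases. He should rerun with other callers and posterior cutoffs, apply a maximal overlap Haar wavelet transform, and correlate the maps scale by scale to find the limit for bears. Only reproducible scales should be interpreted against crossover rate, and a negative fine-scale correlation should be treated as a possible calling artifact.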